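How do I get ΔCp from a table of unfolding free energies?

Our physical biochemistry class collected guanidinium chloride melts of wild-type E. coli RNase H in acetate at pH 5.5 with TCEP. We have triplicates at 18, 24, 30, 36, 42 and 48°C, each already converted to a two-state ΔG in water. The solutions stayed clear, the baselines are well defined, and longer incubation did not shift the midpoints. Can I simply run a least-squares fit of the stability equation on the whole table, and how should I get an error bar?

Yes, the ordinary fit suits these data. The known complication with this protein appears below 15°C, where its apparent ΔG stops declining and sits above the expected curve. Including measurements from that region pulls ΔCp down, even with a reducing agent present. Your series begins at 18°C, so none of your points lies there and you have nothing to trim.

First, add 273.15 to each temperature and enter all eighteen free energies as individual rows.

Second, use nonlinear least squares to fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. The parameter Ts locates the top of the curve, and ΔHs is the enthalpy of unfolding at that point. Sensible starting guesses are 295 K for Ts, 3 kcal/mol/K for ΔCp and your largest ΔG for ΔHs, since the entropy change is zero at the maximum.

Third, look at the residuals. Six temperatures for three parameters leave room for a poor model to show itself, so check that the triplicates scatter around zero without a trend.

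Fourth, build the error bar by bootstrapping. At each temperature, draw three values with replacement from your triplicate, then refit the assembled set. Repeat this a thousand times or so and quote the central 95% of the ΔCp values. That interval describes measurement scatter and does not cover errors in the model.

Fifth, repeat the fit once without 18°C and mention the change, so readers can judge how much the answer rests on the end of the range. Some loss of precision is normal, and the complete fit remains your result.

If someone in the class also measured a thermal midpoint, do not append it as a zero of ΔG. That requires reversible unfolding, such as 80% or more of the CD signal returning on cooling, and the wild type falls short at this pH.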